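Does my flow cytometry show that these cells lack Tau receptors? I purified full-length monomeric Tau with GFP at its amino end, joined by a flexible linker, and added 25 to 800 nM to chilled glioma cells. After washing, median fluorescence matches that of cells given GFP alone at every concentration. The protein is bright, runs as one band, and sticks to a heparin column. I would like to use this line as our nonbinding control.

A flat curve arises either when cells have nothing to bind or when the probe has lost its ability to bind them. A cytometer cannot distinguish the two.

Your probe is suspect. A bulky N-terminal partner can stop Tau from attaching to cells even with the repeats intact, apparently by masking a membrane-binding region near that end. Sticking to heparin therefore does not clear it, and neither does having a linker. The effect is known for APEX2, and masking remains an inference, but GFP is about the same size and needs checking.

Move GFP to the C-terminus. Run the new fusion, the old fusion and free GFP at equal molar concentrations spanning 200 nM, in serum-free medium for 30 minutes at 4 °C, and wash cold. Correct for each preparation's brightness per mole, then calculate net binding = fusion median − free GFP median.

If only the new fusion gives a rising curve, your cells bind Tau and the tag was interfering. If both stay flat, test untagged Tau before calling the line negative.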